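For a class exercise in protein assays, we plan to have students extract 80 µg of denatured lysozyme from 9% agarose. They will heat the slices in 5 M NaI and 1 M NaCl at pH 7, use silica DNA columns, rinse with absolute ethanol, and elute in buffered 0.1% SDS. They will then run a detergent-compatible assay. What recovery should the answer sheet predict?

Your students will be applying heat and then relying on binding being reversible. Those two can conflict, since a substance altered by heating may attach normally and never detach.

For lysozyme on silica, that points to low recovery, with much of the protein probably left in the column. Crosslinking by oxidation is the suspected cause. Careful students would get poor numbers and blame their pipetting.

Before writing the answer sheet, add about 1% fresh DTT to the dissolving mixture, ahead of the heating step. It greatly improves release when used there, whereas adding it just for elution falls short. Keep the salts, and adjust the pH to just below 5, a modest help in binding a protein this small. Roughly three-quarters is then a fair provisional figure, to be confirmed in a practice run with your own columns.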